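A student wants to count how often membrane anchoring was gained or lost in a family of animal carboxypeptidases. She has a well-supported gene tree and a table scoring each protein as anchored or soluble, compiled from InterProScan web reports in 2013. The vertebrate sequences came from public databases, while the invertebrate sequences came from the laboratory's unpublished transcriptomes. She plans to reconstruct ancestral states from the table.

The count depends on the tip states, so begin with how a zero enters the table. A reported anchor requires that the sequence includes the segment, that the predictor runs, and that it finds a helix. Failure of any condition produces the same zero.

Around 2013, exact UniProt matches could return domains without transmembrane predictions, probably because they received stored results excluding licensed predictors. Novel sequences were calculated afresh. Here that division may follow the vertebrate branch, creating a convincing but false evolutionary loss.

The procedure follows from those conditions:

1. Recode negatives from possible UniProt matches as undetermined.
2. Check termini against homologs and transcripts, leaving truncated negatives undetermined.
3. Run TMHMM and SignalP directly on every original sequence. This is the essential repair.
4. Distinguish signal peptides from anchors, score complete anchorless proteins as predicted soluble, and then reconstruct ancestors.

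Evidence for the omission is limited, and its frequency is unknown. To test a service, submit a known UniProt membrane protein unchanged and with one residue altered. Helices appearing only after alteration confirm the problem.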